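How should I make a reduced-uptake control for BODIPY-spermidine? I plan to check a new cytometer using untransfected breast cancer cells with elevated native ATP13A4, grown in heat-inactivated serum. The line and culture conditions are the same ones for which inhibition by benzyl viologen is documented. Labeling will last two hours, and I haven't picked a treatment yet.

Best answer: People often worry about serum oxidizing the probe, but your heat inactivation already limits that.

With any blocker taken from earlier work, ask whether the cells have changed. A drug may act on a step that only some cell types use, so its effect can vanish in a new background. That is the suggested, unproven reason why benzyl viologen fails in non-tumorigenic breast cells overexpressing ATP13A4, making their transporter look idle. Those cells call for the competing substrate MGBG, at 10 µM for 30 minutes beforehand.

You, however, are measuring native uptake in the very line where the standard inhibitor works. Pretreat with 1 mM benzyl viologen for 90 minutes, add 1 µM probe for your two hours, wash, and compare with vehicle.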